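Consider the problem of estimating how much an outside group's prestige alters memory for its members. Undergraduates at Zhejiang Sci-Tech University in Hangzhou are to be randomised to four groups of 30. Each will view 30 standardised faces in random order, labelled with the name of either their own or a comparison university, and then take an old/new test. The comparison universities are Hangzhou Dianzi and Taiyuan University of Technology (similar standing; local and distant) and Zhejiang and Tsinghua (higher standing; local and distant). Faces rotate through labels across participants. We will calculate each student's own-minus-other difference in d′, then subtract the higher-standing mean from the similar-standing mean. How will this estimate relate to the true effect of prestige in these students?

Let's write out the subtraction. We have own minus similar, less own minus higher. Randomisation balances ability and rotation balances faces, so the own terms should cancel, leaving higher minus similar. Location is balanced across the two levels of standing.

Could the labels fail to register? Many students would have to misjudge the ranking to dilute the contrast much. These undergraduates chose universities through a strongly ranked admissions system, Tsinghua and Zhejiang are famous, and Hangzhou and Taiyuan announce their locations in the names. Uncertainty about Taiyuan's exact rank hardly matters provided they place it well below Tsinghua.

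We might also wonder whether a prestigious comparison changes memory for own-university faces, spoiling the cancellation. Those faces have the same label and viewing time in every group, so any spillover is probably secondary, and we can see it by comparing their d′ across groups.

We should therefore expect an approximately unbiased estimate of the prestige effect as these universities convey it, with a positive value meaning better memory for higher-standing outsiders. If individual differences have a standard deviation of roughly 0.7, our 60 students per side give a 95% margin of roughly 0.25 in d′.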